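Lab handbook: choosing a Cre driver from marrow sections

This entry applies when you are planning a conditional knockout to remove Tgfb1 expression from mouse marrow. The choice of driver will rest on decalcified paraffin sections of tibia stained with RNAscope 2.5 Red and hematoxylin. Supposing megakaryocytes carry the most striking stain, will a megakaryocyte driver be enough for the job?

1. **View the slides through a TRITC/Cy3 filter before ordering mice.** Brightfield makes Tgfb1 look largely confined to strong expressers. The red product also fluoresces, and mercury lamp illumination reveals signal in most marrow cells, which a narrow driver would leave untargeted.

2. **Capture brightfield first, then fluorescence, at each position.** The former identifies cells and the latter determines which express. Expose for dim dots, adding a short exposure for saturated megakaryocytes.

3. **Repeat at the same settings on a matched dapB section.** Autofluorescence and nonspecific deposit could inflate the list of sources, so accept only signal exceeding this control. Distrust anything diffuse or also green.

4. **Check a positive-control probe before dismissing a population.** Degraded RNA also produces empty cells.

5. **Record brightness and percent positive separately.** The brightest population need not be the only source.

6. **Match the driver to the fluorescence map.** With above-background signal throughout the marrow, choose a broader driver for marrow-wide removal, and reserve the megakaryocyte driver for testing that lineage's own contribution.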